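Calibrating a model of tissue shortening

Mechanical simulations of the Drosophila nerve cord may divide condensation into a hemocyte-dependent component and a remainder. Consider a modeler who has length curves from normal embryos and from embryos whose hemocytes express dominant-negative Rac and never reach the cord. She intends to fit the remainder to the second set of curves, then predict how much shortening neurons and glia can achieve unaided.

Hemocytes confined to the head go on depositing collagen IV there. The embryos suffer gut herniation and cord deformation, and condense less than embryos without hemocytes, so fitting their curves would make the remaining tissues seem too weak. Calibrate instead on serpent mutants that form no hemocytes, after confirming early absence throughout the embryo, head included. With S defined as length lost divided by starting length, the hemocyte-independent share is S(depleted)/S(control). Evidence on the bias is too sparse to correct the Rac curves, but fitting both genotypes separately will show how much it changes the prediction.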